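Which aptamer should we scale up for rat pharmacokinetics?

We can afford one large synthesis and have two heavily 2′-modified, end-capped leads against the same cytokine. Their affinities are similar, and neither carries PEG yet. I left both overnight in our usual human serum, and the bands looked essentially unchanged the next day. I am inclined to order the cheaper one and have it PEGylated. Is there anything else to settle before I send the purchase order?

Your gel has not shown that they are equally stable. Mild serum can hide a severalfold difference, while another person's serum may destroy both more than ten times faster. Even an approved aptamer's oligonucleotide can last a day in one serum and minutes in another, so you need a reference before choosing.

1. Get three or more independent human sera, without heat inactivation, and do not mix them. Include rat serum for your animal work, but don't assume it predicts human results.

2. Buy a clinically validated aptamer with comparable chemistry, such as unPEGylated pegaptanib, matching your end protection if possible. Plain RNA disappears too quickly to calibrate anything.

3. Rank the sera by how quickly they degrade this reference. Save aliquots of the harshest.

4. Run both leads and the reference side by side in every serum at 37 °C, with equal concentrations and serum fractions. For time zero, quench the serum before adding aptamer. Then collect at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting until several points bracket each half-life.

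5. Quantify intact material by denaturing PAGE and fit exp(−kt). The half-life is 0.693/k. If over half survives to the end, report a lower bound.

6. For each serum separately, divide each lead's half-life by the reference's. If nothing decays, find a more reactive serum.

7. Scale up a lead that equals or beats the reference in harsh serum and lasts long enough for your application in ordinary sera. If both are reproducibly worse, redesign. Repeat close calls, and confirm that surviving material still binds the cytokine.

The schedule and decision rule are not validated, and how common harsh sera are is uncertain. Don't count on PEG to cure nuclease sensitivity. Also, pegaptanib is injected into the eye, so beating it does not establish systemic suitability. Circulation time depends on renal clearance too, and still needs measuring in your rats.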